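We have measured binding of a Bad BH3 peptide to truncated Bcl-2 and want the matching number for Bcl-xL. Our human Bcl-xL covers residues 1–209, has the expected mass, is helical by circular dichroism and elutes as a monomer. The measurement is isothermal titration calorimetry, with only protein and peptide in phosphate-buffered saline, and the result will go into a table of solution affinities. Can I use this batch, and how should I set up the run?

Yes, use this batch. Removing the C-terminal anchor becomes a concern when Bcl-xL must act at a membrane, for example on IP3R1 in a patch or on Bax in liposomes. There, a folded truncation can fail at concentrations where full-length protein works, and success with truncated Bcl-2 offers no assurance. Your calorimeter contains only protein and peptide in buffer, and the groove that binds BH3 peptides lies within your construct. The soluble form is the standard choice for this question.

Dialyze the protein, prepare the peptide in the final dialysis buffer, and check that the pH matches. Measure both concentrations carefully. Start with about 10 µM protein in the cell and 100 µM peptide in the syringe, at the temperature you used for Bcl-2. Subtract a titration of peptide into buffer, fit a single-site model, and check that the stoichiometry is close to one. If the transition is too steep to define the affinity, use a displacement titration. Run replicates and report the value as the solution affinity of Bcl-xL 1–209.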